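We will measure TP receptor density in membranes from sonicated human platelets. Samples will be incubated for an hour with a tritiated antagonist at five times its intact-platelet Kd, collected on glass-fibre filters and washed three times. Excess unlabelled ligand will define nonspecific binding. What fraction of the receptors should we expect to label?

Review: The arithmetic gives 83%, but it uses a constant from whole cells to describe a homogenate. Taking a system apart can change how its components bind, and any occupancy calculated from the old constant inherits the error.

There is a particular reason to ask here. Prostanoid receptors, including TP, can lose ligand affinity when HEK293-derived cells are disrupted, even in matched buffer. Agonist EC50s can rise 10- to 30-fold, and at EP4, antagonist affinity can fall about tenfold. The mechanism is unknown and findings vary among groups, so for sonicated platelets this remains a suspicion. A tenfold loss would, however, leave only a third of your sites labelled, and you would report less than half the true density.

Please replace the assumed Kd with a measured one. Run saturation binding on membranes and intact platelets from the same donation, aiming for half-log steps from 0.3 to 1,000 times the intact Kd. If cost or nonspecific binding limits the range, use competition with the unlabelled form of the same ligand. Choose the routine concentration and calculate occupancy from the membrane Kd.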